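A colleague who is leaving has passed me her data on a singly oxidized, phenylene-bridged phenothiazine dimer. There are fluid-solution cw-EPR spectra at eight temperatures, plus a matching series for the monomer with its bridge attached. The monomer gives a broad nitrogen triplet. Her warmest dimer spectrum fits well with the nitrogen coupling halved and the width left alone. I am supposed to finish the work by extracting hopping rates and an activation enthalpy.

The usual approach would give each site the monomer's nitrogen coupling and apparent width, but that treats unresolved proton splittings as fixed broadening. Hopping narrows their contribution by up to √2, so my simulations would be too broad at the true rate. I could get poor fits or inflated rates.

Her good fit does not reassure me. Proton narrowing may be cancelling the broadening from finite hopping, so it shows neither negligible protons nor the fast limit.

I will record frozen-solution ¹H ENDOR of both compounds, check that they match, and simulate the spectra before trusting DFT couplings. The largest isotropic proton couplings will join nitrogen in the exchange model, each active only while the spin occupies its site. Next I will refit the monomer's residual width at each temperature, using that model with negligible exchange, so protons are counted once. With those widths fixed, I will fit only the dimer's rate.

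The cancellation and bias direction are theoretical, and experimental support is thin, so I will compare fits with and without protons.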